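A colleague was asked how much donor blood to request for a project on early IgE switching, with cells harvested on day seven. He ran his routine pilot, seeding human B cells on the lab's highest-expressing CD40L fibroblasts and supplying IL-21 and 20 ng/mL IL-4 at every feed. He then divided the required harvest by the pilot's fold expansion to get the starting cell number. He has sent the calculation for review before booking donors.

Fold expansion in these cultures depends jointly on IL-4 and the CD40L level of each feeder. With IL-21 present, IL-4 can cost around half the yield, and high expression makes the penalty worse. His arithmetic is sound, but it rests on an unfavourable recipe and probably overstates the blood required.

Because the project needs IgE, some IL-4 must stay. He should repeat the pilot in 96-well plates with 1,000 B cells and about 4,000 low-expressing feeders per well. Thinning out the strong clone is no substitute, since feeder number and expression per cell are separate variables. He should titrate IL-4 upward from 0.1 ng/mL, give it only on day zero, and replenish just IL-21.

On day seven he should measure live counts, viability and IgE switching, then take the lowest dose that switches enough cells. The feeder ranking rests on limited evidence, so the strong clone should run alongside. Once the recipe holds in fresh donors, he can divide the required harvest by their lowest fold expansion and book the blood.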